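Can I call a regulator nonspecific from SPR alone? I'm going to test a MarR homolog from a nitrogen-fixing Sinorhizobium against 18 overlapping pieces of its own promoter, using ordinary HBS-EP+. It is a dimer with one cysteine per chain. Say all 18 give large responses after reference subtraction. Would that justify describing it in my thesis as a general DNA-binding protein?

The usual reading is that binding everywhere means no sequence preference, but that overlooks the lack of reductant in HBS-EP+. Oxidation can make a cysteine-containing repressor respond strongly across a whole promoter and mask its true sites. Whether yours does so needs testing.

Make your first screen with fresh 1 mM DTT in both running buffer and sample diluent. If you do see all 18 respond, run a single preparation with and without DTT before writing that sentence. If only a few pieces remain positive with DTT, report their shared sequence as the candidate operator.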